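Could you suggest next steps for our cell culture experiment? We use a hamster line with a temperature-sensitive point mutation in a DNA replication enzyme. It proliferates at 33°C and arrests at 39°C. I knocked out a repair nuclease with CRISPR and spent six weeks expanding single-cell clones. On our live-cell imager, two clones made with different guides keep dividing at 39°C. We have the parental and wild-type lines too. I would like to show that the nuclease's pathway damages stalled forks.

Start by finding out whether those clones have their replication enzyme back. Many temperature-sensitive proteins are unstable, and weeks of cloning can favor cells that retain more, especially if the defect is mutagenic. Different guides help exclude off-target cutting, but both clones underwent the same selection.

1. Shift wild-type cells, parental cells and both imaged clones to 39°C until the parental enzyme is depleted. Immunoblot with a loading control.

2. If a clone retains more than the parent, describe its rescue as associated with restored enzyme and hold the fork damage claim.

3. Sequence the conditional allele and re-express the nuclease. Rescue that persists suggests an acquired change. If add-back lowers both growth and enzyme level, the knockout itself may affect abundance.

4. Test fresh knockout pools, including one targeting another gene specific to that pathway.

Pursue your model if the enzyme stays scarce, the fresh knockouts agree and add-back restores arrest. A blot cannot exclude recovered activity or a bypass, and if the parental enzyme stays abundant at 39°C, you must rely on the genetics.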